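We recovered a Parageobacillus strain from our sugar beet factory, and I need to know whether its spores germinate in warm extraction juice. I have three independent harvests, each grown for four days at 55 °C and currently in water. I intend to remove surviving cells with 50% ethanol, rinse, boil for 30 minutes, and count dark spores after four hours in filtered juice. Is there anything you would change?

Yes, use either the ethanol or the boiling for your main measurement. Each activates Parageobacillus spores, but in that sequence they can reduce germination in buffered sugar to one spore in twenty or fewer. The rinse does not prevent this, and you might wrongly decide that juice triggers nothing.

The effect is known from few strains and has not been established in juice, so check it directly:

1. Divide each harvest into four portions and leave one untreated.
2. Give the second 50% ethanol for one hour at 25 °C, then four water washes.
3. Hold the third at 100 °C for 30 minutes, then chill it on ice.
4. Give the fourth both treatments, ethanol first.
5. Incubate samples of each at 55 °C in juice, plain buffer and buffered 100 mM glucose.
6. Classify 100–150 spores by phase contrast initially and after four hours, including grey ones as germinated.

Base your answer on the single treatments, with the untreated portion showing whether juice works without activation. If spores stay bright, plate them on rich agar before assuming they died.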